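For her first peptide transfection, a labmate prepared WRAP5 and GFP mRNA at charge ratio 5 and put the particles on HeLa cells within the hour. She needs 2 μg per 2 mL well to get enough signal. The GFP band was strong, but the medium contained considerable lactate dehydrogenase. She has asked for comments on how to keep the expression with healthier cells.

Make the next batch a month early and refrigerate it, already mixed, at 4 °C. Immediate use seems safest for potency, yet fresh particles are not necessarily gentlest. Storage for 30–90 days can reduce substantial leakage to very little while leaving good expression, perhaps by depleting free peptide. Support for this is thin, so save unmixed peptide and frozen mRNA and test a fresh batch beside the stored one, sharing a plate and a blot. Switch if leakage is lower, ideally well under 20% of maximum, and GFP remains sufficient.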